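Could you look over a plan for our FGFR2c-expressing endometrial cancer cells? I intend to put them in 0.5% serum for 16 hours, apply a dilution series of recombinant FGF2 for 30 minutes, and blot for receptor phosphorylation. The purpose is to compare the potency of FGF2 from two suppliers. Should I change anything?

Your design fits. Starvation causes trouble when you are looking for self-stimulation, because it can suppress these cells' own FGF2 and basal phosphorylation. That varies between labs and cell types, so such a project would need both checked in full and low serum.

You are comparing added ligands, and that response survives starvation. High basal signal in 10% serum could obscure the difference between suppliers. Match the dilutions, keep heparin sulphate at 5 µg/mL, include no-ligand and FGFR inhibitor controls, and starve as planned.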